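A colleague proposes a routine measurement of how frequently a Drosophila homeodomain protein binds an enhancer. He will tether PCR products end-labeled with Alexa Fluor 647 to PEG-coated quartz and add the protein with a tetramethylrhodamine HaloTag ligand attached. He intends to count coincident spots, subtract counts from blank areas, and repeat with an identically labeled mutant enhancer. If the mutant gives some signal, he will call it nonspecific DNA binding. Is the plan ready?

It needs one more control. A dye that marks DNA can itself attract labeled protein, and blank areas cannot measure this because they lack the dye. Signal on his mutant could therefore be either real DNA binding or sticking at the labeled end.

The specific suspicion concerns Atto633 with Atto565-Tris-NTA-labeled human TFIID on polystyrene-coated glass. It may or may not carry over to his fly protein and labels, so he should check before interpreting coincident spots.

He should remake the DNAs with a unique restriction site in the Alexa Fluor 647 primer, keeping the tether at the other end. He should then map the mutant in two matched chambers, digest one, mock-digest the other, and wash both. Each gets the same labeled protein at equal concentration for an equal time, with events scored at the mapped positions.

A clear excess on the DNA that retains its dye points to false binding from the labeled end. In that event, he should cut the dye off between mapping and protein addition throughout the project. If the two chambers agree, he should proceed with the dye in place.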